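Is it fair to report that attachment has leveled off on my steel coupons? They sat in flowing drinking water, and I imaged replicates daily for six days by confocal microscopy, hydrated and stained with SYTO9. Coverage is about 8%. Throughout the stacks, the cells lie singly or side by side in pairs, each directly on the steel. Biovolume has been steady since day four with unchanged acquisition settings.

Yes, that reading is reasonable. Biovolume can give a false plateau when cells accumulate inside clusters that stain only on the outside, which can happen even at low coverage. Your cells, however, are singles and pairs in one layer. Each is exposed to the dye, and there is no interior in which growth could hide.

Calculate biovolume per area as usual, multiplying foreground voxels by voxel volume and dividing by imaged area. Plot the daily means with the variation among coupons, and report that attached biovolume was steady from days four to six.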